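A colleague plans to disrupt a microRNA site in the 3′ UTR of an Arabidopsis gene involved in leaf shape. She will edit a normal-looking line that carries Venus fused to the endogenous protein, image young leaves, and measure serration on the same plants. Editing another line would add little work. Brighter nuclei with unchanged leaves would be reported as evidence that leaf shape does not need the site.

Unchanged leaves would not justify that report. In C. elegans, an outwardly harmless C-terminal GFP on LIN-28 conceals the defect from moderate overexpression, probably by impairing the protein. Venus might conceal a leaf defect here.

She should introduce the identical mutation into untagged plants and grow each mutant beside its own parent. The Venus pair will give the expression change, as mutant over parental fluorescence in matched cells and stages. She should decide whether the site is needed from serration in the untagged pair.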